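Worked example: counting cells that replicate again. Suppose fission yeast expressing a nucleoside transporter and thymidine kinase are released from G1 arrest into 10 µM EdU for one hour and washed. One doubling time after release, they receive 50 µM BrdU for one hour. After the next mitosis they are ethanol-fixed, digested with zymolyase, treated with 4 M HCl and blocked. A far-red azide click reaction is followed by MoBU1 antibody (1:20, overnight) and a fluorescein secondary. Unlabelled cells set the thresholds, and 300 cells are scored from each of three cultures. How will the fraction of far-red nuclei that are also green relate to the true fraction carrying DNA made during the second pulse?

The main way to overcount would be for the antibody to recognise EdU, making far-red nuclei green whether or not they replicated again. Many anti-BrdU clones do this, but MoBU1 discriminates well between the analogues, and the preceding click reaction further alters the EdU. Conversely, BrdU has no alkyne to react with the azide, and fluorescein and far-red emissions are well separated. Unlabelled thresholds do not test cross-reactivity, so an EdU-only sample is useful confirmation, but appreciable false positives are unlikely.

Undercounting would require BrdU to be inaccessible or too sparse. Zymolyase and 4 M HCl open the wall and expose the epitope, and 50 µM for an hour should label these cells well, apart from those barely overlapping the pulse. Mitosis will not separate the labels in a way that biases the count, because both sister chromatids receive newly made DNA. EdU may delay the cycle and reduce how many cells replicate during the second pulse, but that changes the true and measured fractions together.

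The green fraction of far-red nuclei should therefore closely match the true fraction carrying second-pulse DNA, with at most a slight undercount of weakly labelled nuclei. Counting uncertainty will be roughly three percentage points per culture (one standard error) at mid-range fractions.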